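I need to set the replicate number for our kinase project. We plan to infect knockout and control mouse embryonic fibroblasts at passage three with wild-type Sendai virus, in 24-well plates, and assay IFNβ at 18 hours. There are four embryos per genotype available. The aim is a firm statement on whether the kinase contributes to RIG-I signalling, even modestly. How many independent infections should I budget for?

Any power calculation assumes that a contribution would move the number I measure. Here that number is a single product of a forked pathway, provoked in a single way. If those conditions don't depend on the missing part, replication just narrows the interval around zero.

That could happen with Sendai and IFNβ. TRAF6-deficient fibroblasts make normal interferon with the wild-type virus, yet fall partly short with strains lacking the antagonist C or V. Viral antagonism is a plausible reason, though unproven. One adaptor can't tell me how often this happens, or what effect size to expect, but I could spend every embryo on a precise and misleading negative.

So I'll budget for breadth first, since matching interferon after wild-type Sendai cannot clear the kinase. The pilot gets wild-type and established C- or V-deficient strains at matched dose and time, plus Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Each supernatant gets IFNα, IFNβ and IL-6 assays. Parallel wells supply IκBα transcripts for NF-κB, dimers for IRF3, and non-α4 IFNα transcripts for IRF7, including early harvests because that difference can reverse by 24 hours. Then I'll use the pilot's variance to decide how many times to repeat the whole panel.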